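Arabinose in an agar plate is often meant only to switch on a gene returned to a bacterial mutant. In some sugar-metabolism mutants, however, it restores lost traits by an unknown route even when the gene is absent. A mutant given the sugar and an empty vector reveals the false rescue.

The general difficulty is that a switch is itself an intervention. Unless the control also receives it, its effects are added to those of whatever it operates.

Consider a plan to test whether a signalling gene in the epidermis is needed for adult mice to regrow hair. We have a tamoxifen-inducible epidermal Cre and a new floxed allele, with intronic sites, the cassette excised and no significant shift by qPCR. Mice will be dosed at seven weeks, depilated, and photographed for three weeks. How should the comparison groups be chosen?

Here the switch includes Cre, tamoxifen and the loxP insertions. Dosed Cre;fl/+ mice account for the first two, but their wild-type allele masks recessive damage from the third. A lifelong, body-wide deficiency could then be read as an adult epidermal requirement. Unlike sugar, the insertions cannot be withheld on the day, so their effect must be isolated by breeding.

An unrecombined floxed allele may function little better than a null, even with this design and this qPCR result. Give identical tamoxifen doses to four groups: wild type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl. Measure skin protein and regrowth in each, and inspect the Cre-negative homozygotes for known null phenotypes elsewhere. If they have normal protein and regrowth, a defect confined to Cre;fl/fl supports a requirement in the recombined cells. If they are partly impaired, report the hypomorphic background and assign only the further delay to epidermal deletion.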